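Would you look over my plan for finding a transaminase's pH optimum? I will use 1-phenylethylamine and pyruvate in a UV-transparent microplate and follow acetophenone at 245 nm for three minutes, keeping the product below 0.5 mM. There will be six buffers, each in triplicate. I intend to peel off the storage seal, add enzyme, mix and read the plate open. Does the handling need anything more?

Your handling is fine. Inverted shaking and a retained seal belong to assays with 2-(4-nitrophenyl)ethan-1-amine, whose red precipitate is collected on the film and read there. Your donor gives acetophenone, which stays dissolved at these concentrations, so the seal carries no signal.

Include an enzyme-free blank for each buffer, fit the initial linear rise at 245 nm, and subtract the blank slope. Convert to rates using acetophenone standards of the same volume. Read the plate upright and open as planned, and choose the pH with the highest rate.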